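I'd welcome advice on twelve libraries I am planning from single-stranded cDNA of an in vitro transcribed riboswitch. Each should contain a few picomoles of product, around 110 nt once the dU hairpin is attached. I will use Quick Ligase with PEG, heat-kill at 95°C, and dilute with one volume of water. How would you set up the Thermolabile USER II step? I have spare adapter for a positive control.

Use ligated product as your control. Spare adapter cuts almost completely in fresh buffer, yet direct digestion of your heated, diluted ligation will open only about a tenth, for an undetermined reason. Compare the ligated band with and without enzyme on a denaturing gel. Unless direct addition passes, purify on an RNA Clean & Concentrator column, expecting about 10% loss. Mix 5 µL of eluate, 3 µL of water, and 1 µL each of 10× CutSmart and USER II. Incubate for 15 minutes at 37°C, and the combined procedure should give about 85% cleavage.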